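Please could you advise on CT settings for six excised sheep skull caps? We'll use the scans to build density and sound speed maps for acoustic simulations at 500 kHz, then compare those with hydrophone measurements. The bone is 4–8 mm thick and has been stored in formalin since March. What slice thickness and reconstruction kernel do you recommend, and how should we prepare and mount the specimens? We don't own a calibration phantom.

Use slices of 0.5 to 0.625 mm or thinner, with a bone kernel and no added edge enhancement. I'd scan at 120 kVp and a fixed 200 to 300 mAs, with pitch below 1 and a field of view near 150 mm. Save a standard kernel reconstruction too, to check how sensitive your simulations are to that choice.

1. Remove soft tissue, rinse out the formalin under extraction, and soak in saline for a day or two.
2. Attach each cap to a plastic frame with three or four asymmetric markers. Reuse it in the hydrophone tank, since misregistration can dominate the comparison.
3. Degas under vacuum while submerged, overnight if possible, and keep the bone underwater afterwards.
4. Scan each cap at isocentre in a roughly head-sized plastic tub of degassed water. Check for trapped air before leaving, particularly in any frontal sinus.

Ask radiology to lend you a bone density or electron density phantom, and scan it with identical settings. Failing that, use water and air as references with a published mapping for similar voltage and kernel, and vary the assumed bone properties. Micro-CT is better if you need to resolve trabeculae.

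Fixation can alter acoustic properties somewhat, so scan and measure within the same week. Caliper thickness at a few marked spots will also check your segmentation.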